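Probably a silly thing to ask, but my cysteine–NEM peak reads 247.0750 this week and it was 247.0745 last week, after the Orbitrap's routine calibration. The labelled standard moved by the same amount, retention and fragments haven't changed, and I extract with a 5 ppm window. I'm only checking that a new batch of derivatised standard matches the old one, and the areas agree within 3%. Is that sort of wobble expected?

Yes, that is normal after a calibration. The shift is 0.0005 m/z, or about 2 ppm, and your readings sit either side of the calculated value of 247.0747, at roughly 0.8 ppm low last week and 1.2 ppm high now. An externally calibrated Orbitrap is typically good to about 3 ppm.

The labelled standard moving by the same amount shows that the shift comes from the instrument. With unchanged retention and fragments, and areas within 3%, I would accept the new batch and carry on.

Keep your 5 ppm window centred on the calculated mass, where both readings fit comfortably. There is no need to recalibrate unless the error starts to exceed about 3 ppm consistently.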